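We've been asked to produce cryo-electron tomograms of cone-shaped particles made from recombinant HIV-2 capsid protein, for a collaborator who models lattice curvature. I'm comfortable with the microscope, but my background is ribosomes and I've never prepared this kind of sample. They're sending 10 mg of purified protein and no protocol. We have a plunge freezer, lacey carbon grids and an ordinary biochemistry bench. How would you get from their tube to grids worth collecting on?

I'd run a small assembly trial in potassium glutamate, because HIV-2 CA often won't assemble in the NaCl used for HIV-1. Results vary between labs, so check before committing the batch. Ask now whether it has a native N-terminal proline, which is needed, and a C-terminal His tag, for the liposome fallback.

- Dialyze 2 mg into 25 mM HEPES pH 7, 100 mM potassium glutamate and 1 mM TCEP. Try 20 µL reactions at 200 to 500 µM CA (5 to 13 mg/mL) in 50 mM HEPES pH 7.0, 1 M potassium glutamate and 1 to 5 mM pH-adjusted IP6, for an hour or more at 37 °C. Include HIV-1 CA as a control and check by negative stain. Expect mixed shapes, and raise the protein for more cones, since pH 6 gives mostly spheres.
- If nothing forms, mix 50 to 100 µM C-terminally His-tagged CA with IP6 and DOPC liposomes containing about 10% nickel-chelating lipid, at pH 7 to 7.5. Consult your collaborator first, since this gives lattice whose curvature largely reflects the vesicle.
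- Apply 3 to 4 µL with 10 nm gold to glow-discharged lacey grids, blot for 3 to 5 seconds and plunge. Back blotting helps if particles are sparse.
- Look for intact, separate particles over holes in 100 to 150 nm ice, since thinner ice can flatten them. Collect dose-symmetrically to ±60° in 3° steps, totaling about 120 electrons/Å².

Keep IP6 and glutamate in every diluent, including the gold suspension, or the particles may fall apart just before freezing. If contrast is poor, test whether they survive less glutamate.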